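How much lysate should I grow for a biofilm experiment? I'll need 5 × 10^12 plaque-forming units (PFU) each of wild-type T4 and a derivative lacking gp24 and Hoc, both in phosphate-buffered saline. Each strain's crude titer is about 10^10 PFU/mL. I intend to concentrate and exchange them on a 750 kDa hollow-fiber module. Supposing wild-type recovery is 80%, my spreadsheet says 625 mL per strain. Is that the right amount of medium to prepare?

Measure the mutant's own recovery on a small batch before you choose its culture volume. T4 that lacks both gp24 and Hoc comes through hollow-fiber concentration and exchange into that buffer with less of its infectivity than other tested variants. A volume based on wild type will leave you short.

1. Set up four small aliquots of each strain. Keep one as it is, and dilute another 100-fold or more into your final buffer. Send the third through the module. Centrifuge the fourth, filter it at 0.22 µm and pass it over a Sepharose 4B size-exclusion column.
2. Give all four equal time at the same temperature. Use the pressure, flow and pump-pass count planned for the large run, or the estimate won't represent it.
3. Titer everything going in and coming out by replicate plaque assays on the same day. Also titer the filtrate and a rinse of the module.
4. Multiply each titer by its volume to get total PFU. Recovery, R, is total PFU out divided by total PFU in. Compare R between strains for each treatment.
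5. Address avoidable losses. Work faster or colder if the idle aliquot declines. If buffer alone costs phage, a first candidate to test is phosphate-free saline with 5–20 mM calcium chloride, provided your biofilm assay allows it. Fit a sound or tighter membrane if the filtrate holds much of the phage, and add a flush if the rinse does. Try reducing flow for any remaining loss peculiar to the module. If both processes lose phage and buffer doesn't, look for aggregation or adhesion to surfaces.
6. Repeat the measurement under your chosen conditions, then calculate lysate volume = PFU required/(crude titer × R).

For your target, that is 500 mL divided by R. Purely as arithmetic, an R of 0.5 would require 1 L, and an R of 0.1 would require 5 L.

The column does deliver infectious stocks of this kind of mutant, but whether it delivers more phage is an open question, and its product is more dilute. Pick the route with the best measured R that meets your working concentration, and grow the volume given by its lowest replicate.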